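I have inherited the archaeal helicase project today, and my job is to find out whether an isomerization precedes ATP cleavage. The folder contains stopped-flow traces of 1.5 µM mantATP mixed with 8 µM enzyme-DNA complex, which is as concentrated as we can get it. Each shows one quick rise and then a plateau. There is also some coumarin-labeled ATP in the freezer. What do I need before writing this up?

First I must measure how tightly both labeled diphosphates bind the complex, taking Kd = koff/kon and checking koff with an unlabeled ADP chase. Retention is roughly 8/(8 + Kd), so an 8 µM Kd would cost me half the product. The resulting dimming could flatten an isomerization's rise into that plateau. I want a fast-binding, cleavable analog whose product Kd lies well under 8 µM.

Suppose a slow phase then emerges at the cleavage rate. Either step could be setting the pace, so I will see whether it remains with similarly labeled ATPγS before appreciable hydrolysis occurs.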